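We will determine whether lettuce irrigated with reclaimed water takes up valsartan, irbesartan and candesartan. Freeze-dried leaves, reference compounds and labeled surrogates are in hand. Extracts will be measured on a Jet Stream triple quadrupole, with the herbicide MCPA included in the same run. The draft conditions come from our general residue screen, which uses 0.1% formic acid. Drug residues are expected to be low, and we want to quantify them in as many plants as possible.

Development will start with 1 mM ammonium fluoride in place of formic acid. For most sartans, this can increase [M+H]+ response about tenfold on our source design, so the draft conditions could leave real uptake undetected. MCPA, measured as [M−H]−, should shift by only tens of percent. The sartans will therefore decide the additive.

Because the tenfold estimate rests on limited evidence, we will verify it as follows.

1. We will inject 2 µL replicates of a 5 ng/mL standard with each additive in both polarities, checking that the larger peaks remain in the linear range.
2. We will flush thoroughly between eluents and widen the acquisition windows, since retention moves with pH.
3. We will divide each compound's mean fluoride area by its mean formic acid area to obtain its gain.
4. We will adopt fluoride if it lowers the sartan concentrations at which the weaker transition reaches a signal-to-noise ratio of 10.

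Leaf matrix effects will be calculated as 100 × (spiked extract area − unspiked extract area) / solvent standard area, with a target of 80–120%. All samples will receive labeled surrogates.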